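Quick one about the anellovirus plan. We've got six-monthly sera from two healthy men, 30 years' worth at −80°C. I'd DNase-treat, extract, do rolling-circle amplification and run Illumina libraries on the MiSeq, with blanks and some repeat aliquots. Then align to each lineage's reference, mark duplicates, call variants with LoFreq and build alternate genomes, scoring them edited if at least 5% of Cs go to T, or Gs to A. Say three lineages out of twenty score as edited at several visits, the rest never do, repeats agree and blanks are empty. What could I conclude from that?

The first thing I'd ask is whether the workflow could have made those changes, since cytosines can deaminate during handling and polymerases make mistakes. But a roughly 3 kb genome has around 600 Cs per strand, so your threshold needs about 30 sites changed, each often enough for LoFreq to call it. Phi29 proofreads, making roughly one error per hundred thousand bases or fewer, and library damage mostly gives scattered, rare changes. An early error on a scarce template could be amplified into a call, but that wouldn't give dozens of sites again in a separate aliquot. All twenty lineages also go through the same chemistry, which has no reason to pick out the same three at visit after visit. The empty blanks argue against reagent contamination too.

So the changes were in the viral DNA in the serum. A heavy, one-directional load of C-to-T changes, or G-to-A when read from the opposite strand, is what cytidine deamination produces, and the neighbouring bases will help point to the enzyme. The other seventeen lineages never reached your threshold, which still allows lighter editing.

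You could conclude that, in these two men, a minority of anellovirus lineages repeatedly show real hypermutation consistent with host APOBEC3 editing, and that detectable editing differs between lineages.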